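Dear colleague,

Cells under strain can stop showing the features we count them by. After vaccination against a self antigen, receptor probes can miss impaired T cells in tumours, probably because their receptors are too sparse or weak. With that shrunken total, the functional fraction looks too good.

Neutrophils, meanwhile, release an enzyme during isolation, so analysers that depend on it mistake some for monocytes. In both cases, every proportion calculated afterwards inherits the error. That brings me to your proposal.

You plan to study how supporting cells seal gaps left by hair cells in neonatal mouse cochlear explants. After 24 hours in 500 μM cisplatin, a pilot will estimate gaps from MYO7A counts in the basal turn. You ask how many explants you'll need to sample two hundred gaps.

Your sample size rests on equating an unstained cell with an absent one, which fails whenever stress removes the stain's target. MYO7A is as vulnerable as the neutrophil's enzyme. You would overestimate gaps, prepare too few explants, and perhaps mistake returning staining for repair.

At your dose, nearly all hair cells stay intact while MYO7A becomes barely detectable, probably because protein synthesis is inhibited. Staining is almost fully back after 24 hours without drug. Pilot about 100 μM instead, where real loss occurs. Use phalloidin and a nuclear dye, treating any bundle or cuticular plate above an intact nucleus as occupied. Then divide two hundred by the mean number of truly vacated positions per explant.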